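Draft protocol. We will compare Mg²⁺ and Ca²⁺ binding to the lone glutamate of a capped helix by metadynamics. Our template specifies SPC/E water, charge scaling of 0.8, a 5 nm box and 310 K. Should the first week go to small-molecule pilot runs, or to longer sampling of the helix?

Comments. The template gives two different ions one setting, which favours whichever it happens to fit. Enzymes that soften leaves get misranked this way when a common buffer lies far from one's preferred acidity.

Here 0.8 suits Mg²⁺ but can underbind Ca²⁺, which probably retains more charge on coordination. Longer sampling would only sharpen a false magnesium preference of roughly 3 kJ/mol. Choose the pilots:

1. Simulate each ion with acetate, starting at 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Scale acetate equally and maintain neutrality.
2. Adjust until standard binding free energies fall within −7.3 to −3.4 and −6.8 to −2.5 kJ/mol, respectively.
3. Run the helix with those factors, accepting only a preference clearly beyond acetate's.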